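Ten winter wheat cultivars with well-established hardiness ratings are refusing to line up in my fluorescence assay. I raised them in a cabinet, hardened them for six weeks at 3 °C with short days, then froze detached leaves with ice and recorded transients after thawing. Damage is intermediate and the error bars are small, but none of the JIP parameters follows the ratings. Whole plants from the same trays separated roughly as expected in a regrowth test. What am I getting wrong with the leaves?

Probably nothing in your handling. My best bet is that cabinet hardening has produced leaves whose tolerance doesn't reflect that of the crowns. Your regrowth test shows the cultivars hardened differently, but regrowth depends on the crown. Wheat leaves may need repeated natural freezing before their photosynthetic membranes show the same differences, though that explanation is unproven.

- Change the hardening first. Put trays outdoors in autumn with the roots insulated, and sample undamaged leaves in late winter, after weeks of frost but before spring growth. Early winter is often too soon. If you must stay indoors, provide around 250 to 300 µmol/m²/s and try finishing with three to seven days at −3 °C, though this may not replace a real winter.
- Check leaf age. Leaves formed in the warm acclimate less fully, so use the youngest fully expanded leaf that grew in the cold, always at mid-blade.
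- Try a later reading. Freshly thawed leaves mix reversible inhibition with lasting injury, so measure again after 24 hours kept moist and cool in dim light, alongside unfrozen controls.

To tell these apart, take your two hardiest and two tenderest cultivars, harden them both ways, and freeze them together at your usual temperature and 3 °C either side, reading at both times. Compare them on RC/CSm, RC/CSo, TRo/CS and ETo/CS. Include intact plants, measuring their leaves and then their regrowth, to see whether detachment matters.

If only outdoor leaves line up, harden outdoors from now on. If none do, use regrowth, which is quite manageable for ten cultivars.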